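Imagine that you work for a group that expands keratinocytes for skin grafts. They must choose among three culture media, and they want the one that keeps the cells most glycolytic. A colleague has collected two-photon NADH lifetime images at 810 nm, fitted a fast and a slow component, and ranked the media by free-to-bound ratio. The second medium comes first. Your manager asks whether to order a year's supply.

Repeat the imaging at 720–750 nm, with keratin controls, before anyone places that order.

Here is why. Roughly a fifth of a basal keratinocyte's protein is keratin. It glows in the NADH band, it overlaps the mitochondria in your images, and it decays in about 1.5 ns, so your software happily counts it as bound NADH. That interference grows sharply from around 780 nm. At 810 nm, the winning medium might simply be the one in which cells make the least keratin.

So you begin with an excitation series, from 725 to 810 nm, detecting at 450–470 nm. Run it on NADH, on keratin and on the two together. Then run it on your cells and on something without keratin, such as fibroblasts. Do only the keratinocytes drift up toward 1.5 ns? That points to keratin, and you image all three media at a single wavelength short of the drift.

Next, fit your two exponentials, convolved with the instrument response. Remember that a beautiful fit does not tell you how many species are present, and don't expect a third term to rescue you.

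Now multiply each lifetime by its amplitude, add the products, and divide by the summed amplitudes. Compare the distributions of that mean lifetime across media. It is steadier than either component, although keratin is still in it. Your amplitude ratio is only an apparent free-to-bound ratio.

Finally, blot for keratin in each medium and, where practical, silence keratin 5 or 14 with a non-targeting control alongside. A falling mean lifetime warns you of residual keratin. You cannot turn that fall into a correction, since silencing may shift metabolism, pH or viscosity, and nobody knows keratin's true share in cells.

If the ranking survives and keratin levels match, a metabolic reading is more credible. If it tracks keratin, measure lactate production before you buy.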